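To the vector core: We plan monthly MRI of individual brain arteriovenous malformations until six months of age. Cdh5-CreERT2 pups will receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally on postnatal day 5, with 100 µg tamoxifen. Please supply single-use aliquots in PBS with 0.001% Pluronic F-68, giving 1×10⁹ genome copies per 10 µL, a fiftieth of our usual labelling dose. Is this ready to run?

Thanks for the details. People usually worry about dilute vector sticking to plastic, but your Pluronic is there to limit that.

I'd question the use of one application as the yardstick for another. Benchmarks carry the quantities of the cases that set them, and new cases get planned as though they were alike. Sequencing labs find that a culture-adapted bird virus yields plenty of viral reads, possibly because it grows to higher levels, so runs budgeted on it leave field samples short.

Your yardstick is labelling, which needs vector in a great many cells. A malformation probably needs only a rare starting event, and newborn endothelium may be especially susceptible. Even your fiftieth gives nearly 60 lesions per brain and reduces survival. You would struggle to follow individual lesions and lose mice before their later scans.

Please order 3×10⁷ copies per pup instead, which gives about two lesions and survival to adulthood. From stock at 1×10¹³ copies/mL, we would dilute 1:100, then 1:10, then mix three parts with seven of diluent, keeping your 10 µL volume. The evidence is limited and titres vary between facilities, so first test this lot at 1×10⁷, 3×10⁷ and 1×10⁸, checking lesion spacing and survival to six months.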